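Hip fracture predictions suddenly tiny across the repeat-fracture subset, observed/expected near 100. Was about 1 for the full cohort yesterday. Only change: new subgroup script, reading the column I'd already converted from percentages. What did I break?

You almost certainly divided by 100 twice. The column was already a probability, and the new script probably converts it again, so a 3% risk becomes 0.03 and then 0.0003. That makes expected fractures 100 times too small.

Print a few patients' original percentages beside the stored column and the values just before summing. If the last step is 100 times smaller, remove the script's conversion. Look inside helper functions too, since one may expect percentages. If the stored column is already too small, the original conversion probably ran twice in place, so reload the raw data in a clean session.

Then run the full cohort through the subgroup script, which should reproduce yesterday's ratio of about 1. The corrected repeat-fracture ratio may sit somewhat above 1, which is plausible in that group. To prevent a repeat, keep separate columns such as hip_pct and hip_prob, and convert only once, on import.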